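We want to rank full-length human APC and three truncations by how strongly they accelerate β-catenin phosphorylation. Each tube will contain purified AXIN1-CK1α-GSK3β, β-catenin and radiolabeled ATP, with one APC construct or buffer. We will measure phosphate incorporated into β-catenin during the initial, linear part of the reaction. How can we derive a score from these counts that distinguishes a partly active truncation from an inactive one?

Start with how the counts arise. After background subtraction, the counts C in the β-catenin band are proportional to the phosphate incorporated. If the ATP has specific activity a, in counts per mole, and the sampled volume is V, the concentration of incorporated phosphate is P = C/(aV).

Early in the reaction, little substrate has been used, so P(t) = vt. The kinases work without APC, giving a basal rate v0. Construct i adds an increment di, so its rate is vi = v0 + di.

Fold stimulation is therefore Fi = vi/v0. To express the increment as a share of the wild-type increment, calculate:

Ri = (vi − v0)/(vWT − v0).

An inactive construct scores zero, and wild type scores one. The score is useful only when its denominator is large compared with the scatter between replicates.

That requirement causes trouble when this complex is assayed for poly-ubiquitylated β-catenin at 15 to 60 minutes. With fully active kinases, wild-type APC adds only moderately to that readout, and partly active truncations can look like buffer. Partial GSK3 inhibition widens that comparison. Here, however, the measurement is the initial rate of phosphorylation, where the wild-type APC effect is already large. The ordinary calculation has the range it needs.

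The procedure follows directly.

1. Match kinase, substrate and ATP concentrations across tubes, and use equal molar amounts of the APC constructs.
2. Include a tube without the AXIN1-kinase complex to measure background.
3. Start with ATP and quench several early aliquots in SDS sample buffer.
4. Separate the proteins, convert β-catenin counts to P and fit each linear slope.
5. Repeat independently and calculate F and R with confidence intervals.

Leave the kinases fully active, rank the constructs by R, and call a truncation partly active when its interval lies above zero and below one.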